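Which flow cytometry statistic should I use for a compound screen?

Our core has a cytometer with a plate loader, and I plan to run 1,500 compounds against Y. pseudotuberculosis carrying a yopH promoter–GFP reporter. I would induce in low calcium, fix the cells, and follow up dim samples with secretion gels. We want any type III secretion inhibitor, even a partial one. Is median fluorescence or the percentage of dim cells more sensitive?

Neither statistic will give you the list you want, because both describe the promoter. In this species, a compound can reduce secretion by 30–50% with no detectable change in a yopH reporter or in secretion gene mRNA. Reading cells one at a time still measures expression, so those samples would look like DMSO and never reach your gels.

Put all 1,500 compounds through a supernatant assay. Grow a YopM–β-lactamase fusion strain in low calcium at 26 °C, treat 25 µl per well with 50 µM compound or DMSO, and move the plates to 37 °C for two hours. Spin for five minutes and add 10 µl of supernatant to 10 µl of 500 µg/ml nitrocefin. After 30 minutes, read absorbance at 490 nm, calling hits against the scatter of your replicates.

Remove compounds that are toxic or inhibit β-lactamase itself, then confirm the others on gels, looking at several secreted proteins. For the first pass, book the plate centrifuge and the absorbance reader.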